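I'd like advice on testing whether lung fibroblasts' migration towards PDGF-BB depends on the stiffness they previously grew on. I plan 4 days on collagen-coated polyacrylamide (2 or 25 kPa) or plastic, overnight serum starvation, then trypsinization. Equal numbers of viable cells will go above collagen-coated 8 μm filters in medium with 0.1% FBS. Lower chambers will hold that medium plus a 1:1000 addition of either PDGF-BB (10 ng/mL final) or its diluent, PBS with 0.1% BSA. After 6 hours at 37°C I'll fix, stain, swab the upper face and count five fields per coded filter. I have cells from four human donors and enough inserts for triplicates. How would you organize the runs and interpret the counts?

Cells settle on the filter, attach and squeeze through its pores, so counts reflect baseline motility plus the response to PDGF-BB. Since every group meets the same filter, differences reflect what cells retain from their earlier substrate. The diluent could in principle affect migration, but it adds only 1 µg/mL BSA, far below the albumin already supplied by 0.1% FBS, and both arms receive it. Your control is sufficient.

Run all six conditions for a donor together in triplicate, giving 18 inserts per run. Match passage, harvest confluence and trypsin exposure, and randomize well positions. Count five predetermined fields, then average fields and inserts, so that n is four donors.

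Plot diluent and PDGF-BB counts for each donor, and analyze log counts with donor as a block, testing the substrate by PDGF-BB interaction. A consistently different fold response between 2 and 25 kPa means prior stiffness alters PDGF-driven migration. Proportional shifts in both arms indicate altered general motility or attachment. Treat plastic as a reference, since its surface also differs.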